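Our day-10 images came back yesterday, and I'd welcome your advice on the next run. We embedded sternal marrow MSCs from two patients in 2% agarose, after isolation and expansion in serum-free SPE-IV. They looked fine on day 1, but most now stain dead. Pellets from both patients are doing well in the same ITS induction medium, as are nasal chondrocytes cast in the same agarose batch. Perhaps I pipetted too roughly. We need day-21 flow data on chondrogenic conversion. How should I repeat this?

This pattern can arise when marrow MSCs raised without serum are scattered through agarose and switched entirely to ITS induction medium. They survive casting but die over the following days, possibly because they lack anchorage and neighbors, although the mechanism is unsettled. Pellets and chondrocytes cope with that medium, so your healthy controls do not clear it. Good day-1 viability also argues against rough pipetting.

Here is how I would repeat it.

1. **Keep SPE-IV at 5% for all 21 days.** This is the change that matters most, and it is compatible with differentiation. For 100 mL, combine 5 mL SPE-IV, 1 mL ITS and 1 mL penicillin/streptomycin with high-glucose DMEM. Include final concentrations of 50 ng/mL BMP-2, 10 ng/mL TGF-β3, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate and 1 mM sodium pyruvate. We don't know what protects the cells, so albumin-containing ITS+ may not do the job.
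2. Start again with first-passage cells, at 9 million/mL in 2% low-melting agarose. Put one 100 µL disk in each well of a 24-well plate.
3. Exchange the medium every day through day 3, then at gaps of two to four days.
4. Leave a few disks per patient on your old recipe, and image both sets undigested with live/dead dyes on day 10. That tests my explanation, which rests on one group's observations at a single dose.
5. At the endpoint, free the cells with 500 µL of agarase per disk, at 100 U/mL for an hour at 37°C.
6. Add fixable viability dye, label surface integrin α10, fix, permeabilize and label procollagen IIB.

Count IIB-positive cells within the live gate, because α10 will miss some converted cells. Don't be alarmed if around half the events are dead. Release may account for that, so trust the undigested disks when judging the new medium.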